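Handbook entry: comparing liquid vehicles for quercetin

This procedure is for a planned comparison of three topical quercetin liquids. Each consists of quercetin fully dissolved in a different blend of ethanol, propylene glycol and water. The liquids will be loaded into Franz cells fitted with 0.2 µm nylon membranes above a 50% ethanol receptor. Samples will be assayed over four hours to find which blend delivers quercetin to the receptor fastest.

1. Read the ingredient list before choosing controls. When quercetin is carried in ethanolic vesicles, nylon can reorder the formulations, slowing a lipid-rich one around threefold against PTFE with little change in the solution's rate. These liquids contain no vesicles, so the ordinary binding control is sufficient.

2. Expose a wetted disc to each liquid at its working concentration and volume for the length of the run. Assay the liquid against a portion kept without a disc. Nylon does take up some quercetin, and this measures directly whether the loss matters.

3. Accept the membrane if the loss is within the laboratory's recovery limit. Change material only if it fails, because there is no vesicle effect for a second membrane to uncover.

4. Mount fully wetted discs without bubbles, and run each blend in triplicate with covered donors. Trapped air reduces the diffusion area, and evaporation alters the blend.

5. Replace each sample with fresh medium and correct for the drug removed, so that later totals are not understated. Rank the blends by their slopes on the accepted membrane.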